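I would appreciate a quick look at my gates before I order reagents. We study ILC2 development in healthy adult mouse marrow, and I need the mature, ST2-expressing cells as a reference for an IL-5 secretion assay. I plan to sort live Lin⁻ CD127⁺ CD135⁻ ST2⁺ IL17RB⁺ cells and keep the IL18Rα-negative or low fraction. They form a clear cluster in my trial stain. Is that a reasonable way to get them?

Yes, those gates fit your purpose. Choosing IL18Rα-low cells goes wrong when someone is after committed precursors, since the receptor remains through commitment and is lost only after ST2 turns on. Late precursors also escape an α4β7⁺ gate, having reduced that integrin as they gained IL17RB. They are collected as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells regardless of α4β7.

You want mature cells that already express ST2. At that point, low IL18Rα is a sign of the maturation you are selecting for, so proceed as planned.

1. Place the ST2, IL17RB and IL18Rα boundaries with fluorescence-minus-one tubes.
2. Exclude dead cells and doublets, and sort the cluster you described.
3. Rerun a small portion to check purity.
4. Plate equal numbers of viable cells for your usual IL-5 assay, including unstimulated wells.

In your methods, describe the reference as ST2⁺ IL18Rα-negative or low ILC2s, since some ST2⁺ cells still carry the receptor. You can order the reagents without changing the panel.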